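A hasty reader, seeing soluble prion protein stay level in mutant yeast after synthesis is halted, would conclude that the aggregates release nothing. But stable aggregates continually recapture protein, so the level normally falls, and a flat line can conceal substantial release.

The size of a pool cannot be interpreted until the flows in both directions are known.

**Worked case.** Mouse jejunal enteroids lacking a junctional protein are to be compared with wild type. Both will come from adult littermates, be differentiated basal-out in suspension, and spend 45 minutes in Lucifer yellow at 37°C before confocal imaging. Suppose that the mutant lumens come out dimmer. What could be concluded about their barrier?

Luminal dye, like soluble protein, is a pool between opposing flows, with escape through junctions draining it as recapture does in yeast. Comparable human enteroids can accumulate this dye behind intact junctions, probably because apical BCRP pumps it inward. The apparently tighter mutant could therefore be leakier, or simply transport less. Human findings are inconsistent across laboratories, and the possibility must be checked in mouse.

Brightness alone establishes no leak, so test retention. Preload with 100 µM dye at 37°C for about 30 minutes, follow lumen-to-bath intensity for 90 minutes with calcium present, then apply EDTA in excess of divalent cations for 30 minutes. If wild-type lumens load, hold steady and dim with EDTA, their brightness reflects trapping. Faster loss from loaded mutants would then support a barrier defect, while mutants that never load remain unresolved.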